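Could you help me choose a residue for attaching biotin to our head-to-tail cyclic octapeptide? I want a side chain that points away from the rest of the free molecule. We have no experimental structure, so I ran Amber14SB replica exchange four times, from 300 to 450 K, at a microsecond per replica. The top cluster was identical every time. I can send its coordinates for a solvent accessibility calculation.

All four runs faced the same torsional barriers. Escaping a ring conformation can require neighboring ψ angles to flip together, so all four could be stuck, even at 450 K.

Before choosing a residue, look for two-way flips. Separately try a hotter ladder, simulated tempering and Amber96 ψ parameters. If extra heat shrinks that cluster's 300 K population, suspect trapping.

Then combine equal numbers of 300 K frames from Amber96 and Amber14SB, each run with both samplers. Measure accessibility in the largest combined cluster, because false folds tend to vary between protocols while the native fold recurs.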